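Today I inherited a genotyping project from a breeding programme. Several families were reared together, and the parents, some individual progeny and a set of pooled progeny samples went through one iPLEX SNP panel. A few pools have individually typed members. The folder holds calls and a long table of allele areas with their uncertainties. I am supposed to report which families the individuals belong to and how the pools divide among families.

My instinct is to divide raw areas and save the uncertainties for filtering. But absent alleles often pick up some area, dragging homozygotes inward by varying amounts. I should put the uncertainties into the calculation: x = area_A − uncertainty_A, and likewise y for B. A false peak may then vanish, while two real peaks keep nearly the same balance.

I'll call totals below about 3 missing, floor the remaining values at zero and use p = atan2(y, x)/(π/2). Called individuals will give me each SNP's genotype means and standard deviations, and hence normal-density probabilities for parentage, which I'll also run with 1% error.

Could I just correct the pools for heterozygote skew? No, because if AA averages 0.15, a pure AA pool would still appear to carry B. I need straight segments mapping the three means to 0, 0.5 and 1, clamped at both ends, before fitting nonnegative family contributions.

Subtraction has only visual support so far. I'll plot intensity against p both ways and check the known pools for lost rare alleles.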